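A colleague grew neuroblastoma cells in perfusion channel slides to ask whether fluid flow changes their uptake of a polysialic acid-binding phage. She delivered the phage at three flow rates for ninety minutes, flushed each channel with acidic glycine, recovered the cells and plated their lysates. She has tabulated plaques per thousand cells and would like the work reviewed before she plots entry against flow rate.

These counts cannot yet be read as entry. Flow may change how much phage attaches, and an acid flush can leave some of it in place while harming the monolayer. If attached particles outnumber internal ones a hundredfold, a residue of just 1% doubles the answer.

She should repeat the run and release the attached phage by competition. After two flushes with medium, each channel should receive 1 mg/mL polysialic acid in medium for five minutes at 37 °C, three times with fresh solution. Five PBS flushes will carry off what has been displaced. She can then detach the cells, wash them twice and divide each suspension equally, lysing only one half. The lysed titer minus the intact titer gives the internal infectious phage in that half. A protease flush would be a poor substitute because the capsid resists digestion.

Support for this approach comes from one phage and cell line, so she should confirm in her channels that fluorescent phage disappears from cell surfaces but persists in vesicles. The intact half must also yield far fewer plaques than the lysed half.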